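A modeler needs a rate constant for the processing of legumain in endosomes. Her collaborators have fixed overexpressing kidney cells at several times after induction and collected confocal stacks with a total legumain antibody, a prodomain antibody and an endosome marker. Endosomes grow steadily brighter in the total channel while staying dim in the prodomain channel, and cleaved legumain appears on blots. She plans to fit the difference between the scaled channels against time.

Start by writing down what each channel measures. Let P be endosomal precursor, C the cleaved protein, and a the fraction of precursor whose prodomain epitope is accessible. Even with ideal scaling and a total antibody that sees both forms equally:

Total signal = P + C.

Prodomain signal = aP.

Difference = C + (1 − a)P.

The planned fit assumes that a = 1. Denaturation makes that reasonable on a blot, but in a fixed endosome a conformation or partner may cover the epitope. If a is near zero, the mere arrival of precursor produces a rising curve, and the supposed processing rate could be entirely a delivery rate.

Setting C to about zero isolates the unwanted term, which gives the procedure.

1. Find cells with precursor but no detectable cleaved legumain on a reducing blot. Try parental or mock-transfected cells, and do not assume that an inhibitor abolishes cleavage. Everything else depends on this control.
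2. Stain and image them exactly like the experimental cells.
3. Sum each stack and measure each stain's punctateness as 100 × standard deviation / mean over the cytoplasm, excluding the nucleus. Calculate each stain's three-dimensional Pearson correlation with the endosome marker. Average across at least three independent cultures.
4. Compare the gap between antibodies in the two lines. A gap that survives without cleavage cannot be read as C. A gap confined to cleaving cells supports that reading.
5. Confirm any assignment with blots of isolated endosomes or a validated antibody against the cleaved end.

If the control shows the gap, or none is available, leave the form unassigned and fit a direct measurement of cleaved legumain instead.

The case for masking is indirect and comes from another protein. Blots can also miss traces of cleavage. Check staining in knockout cells, and verify that both antibodies recognize native and introduced legumain.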